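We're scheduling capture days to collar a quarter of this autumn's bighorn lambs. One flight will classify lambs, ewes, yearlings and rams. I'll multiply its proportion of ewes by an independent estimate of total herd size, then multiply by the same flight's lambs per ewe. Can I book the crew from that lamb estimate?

Your ratio rests on a class that is easily confused with another, since yearlings probably often get recorded as ewes. That loses lambs when a ratio diluted by yearlings is applied to true adults alone, as in a projection matrix. The harm requires "ewe" to mean different things in the division and the multiplication.

Both of your ewe figures come from one flight's tally. You are calculating herd size × (ewes / all sheep classified) × (lambs / ewes), and the ewes cancel. Even if every yearling were called a ewe, you would get the same answer.

Use lambs per ewe as planned. Take a quarter of the estimated lambs, divide by the crew's usual daily catch, and book that many days.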